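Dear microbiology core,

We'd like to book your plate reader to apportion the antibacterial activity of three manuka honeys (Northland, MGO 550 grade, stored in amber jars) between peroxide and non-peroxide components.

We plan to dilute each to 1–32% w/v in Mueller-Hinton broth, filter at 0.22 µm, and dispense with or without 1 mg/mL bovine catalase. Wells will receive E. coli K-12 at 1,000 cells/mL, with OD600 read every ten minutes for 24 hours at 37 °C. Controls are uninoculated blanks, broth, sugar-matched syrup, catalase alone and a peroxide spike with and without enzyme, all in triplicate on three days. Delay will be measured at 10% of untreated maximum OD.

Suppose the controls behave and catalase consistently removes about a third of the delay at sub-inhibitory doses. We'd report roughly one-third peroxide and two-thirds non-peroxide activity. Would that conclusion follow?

Your interpretation depends on catalase removing one independent component while leaving everything else untouched. Several possible complications are already covered. The syrup addresses osmotic effects, the blanks address honey color, and catalase alone would reveal growth stimulation or preservative toxicity. The peroxide spike shows that the enzyme works, and filtration should remove little methylglyoxal (MGO).

Catalase is also a protein, and MGO reacts with its arginine, lysine and cysteine residues. As a rough estimate, 1 mg/mL supplies about 1 mM of these residues, while 4% honey supplies about 0.3 mM MGO. Some rescue could therefore reflect MGO scavenging. Mueller-Hinton broth already contains far more amino acids and peptides, which makes this less likely to dominate, but none of your controls tests it.

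The broth creates another difficulty, because MGO reacting with amino compounds can generate peroxide, and the medium may contain some already. At only 1,000 cells/mL, the bacteria have little collective capacity to clear it. Cells stressed by MGO could be delayed by background peroxide that untreated cells tolerate, so catalase might rescue them even if the honey made none itself. Your catalase-only wells would still look normal. This matters particularly for high-grade manuka, where MGO can impair glucose oxidase and native peroxide production is often low.

Finally, delay is not an additive measure of activity. It combines initial killing, recovery and growth rate, and responds nonlinearly to dose. If the two stresses reinforce each other, removing either could abolish much of the delay, and their apparent shares would exceed the whole.

I am fairly confident that the proposed split risks misleading readers, although I cannot say which mechanism would dominate. I would make two changes. Add sugar syrup containing matched MGO, with and without catalase, since similar rescue there would show that honey-derived peroxide is unnecessary to explain your result. Then report that catalase shortened the delay by about a third under these conditions, without assigning fractions of antibacterial activity.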